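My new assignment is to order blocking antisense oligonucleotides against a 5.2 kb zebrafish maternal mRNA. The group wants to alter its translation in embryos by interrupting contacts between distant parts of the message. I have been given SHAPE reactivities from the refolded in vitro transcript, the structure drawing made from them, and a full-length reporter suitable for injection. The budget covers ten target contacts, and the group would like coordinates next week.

A panel read straight off the drawing could omit the contact that controls translation, and its failure would then wrongly suggest that distant contacts do not matter. The drawing represents the main conformation after refolding. A pairing that depends on embryo proteins, or exists only briefly, may be reactive in that sample and therefore penalized. Suboptimal structures inherit the same penalty, and slight parameter changes barely reduce it.

So my target list needs a second source. I will fold the entire message with and without SHAPE, allowing pairs at any distance, forcing only independently verified structures and sampling alternatives in both runs.

I will then divide the long-range helices into those common to both runs, those found only with SHAPE and those found only without it. They get four, three and three places. Pairing probability sets the order inside each group, with no averaging between runs to bury the unique candidates.

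A helix from the unrestrained run keeps its place even if one side is highly reactive or drawn in a local stem. Neither observation tells me what it does in an embryo, and more probing of that sample would not tell me either.

For reserves, I will note complementary stretches that are not paired with each other but are separated by only tens of base pairs along a path through the SHAPE model. That is merely a hint.

Before attributing any oligonucleotide effect to a contact, I will mutate each side in the reporter and combine the changes to restore pairing, preserving the encoded protein. With wild type set to one, the double should clearly exceed both singles and their product. Partial rescue counts, and marginal effects get repeated at a limiting RNA dose.

I will tell the group that this selection scheme has little validation and no known false-positive rate. The rescue tests are our check, and both folds may still miss contacts such as pseudoknots.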